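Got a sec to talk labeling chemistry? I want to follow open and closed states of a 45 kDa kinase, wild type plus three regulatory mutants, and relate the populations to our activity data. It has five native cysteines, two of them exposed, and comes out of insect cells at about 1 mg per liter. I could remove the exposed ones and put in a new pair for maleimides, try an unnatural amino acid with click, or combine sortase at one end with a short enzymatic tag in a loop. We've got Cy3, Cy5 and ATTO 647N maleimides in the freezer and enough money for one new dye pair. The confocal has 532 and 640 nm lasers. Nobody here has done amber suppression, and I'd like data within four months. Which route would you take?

I'd replace the two exposed cysteines and add a new pair for maleimides, leaving the three buried ones alone. It's the best fit for your yield and deadline, and random dye placement is usually fine for separating open from closed.

Use serine or alanine, or whatever homologs have there. From open and closed structures or models, choose nonconserved surface sites whose separation changes by at least 1 nm within roughly 4 to 7 nm. Make two or three pairs in parallel, plus the background with no added cysteines, which should stay active and barely label.

I'd spend the money on Cy3B and ATTO 643. Cy3 brightness depends on its surroundings and ATTO 647N tends to stick to proteins, either of which can mimic a conformational change. Your freezer dyes will do for labeling trials.

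Reduce 100 to 200 µg of protein, then desalt into HEPES at pH 7.2 with 150 mM NaCl. Label at 20 to 50 µM with about two equivalents of each dye, premixed, for one to two hours on ice. Quench with DTT and gel filter. Measure at 50 to 100 pM with 0.01% Tween 20, using alternating excitation if available to select molecules carrying both dyes.

Allow six weeks for virus and protein, three to choose a pair, and the rest for the mutants, starting their viruses early on your favorite pair. Check that a ligand known to favor one state moves the histogram, and remember that submillisecond exchange gives one shifting peak. Measure activity on the labeled proteins and check phosphorylation by intact mass, since insect cells may phosphorylate your mutants differently.

Sortase plus a loop tag becomes better if the buried cysteines label or an exposed one is essential, provided the terminus reports the motion and the loop tolerates insertion. I'd only try amber suppression if both routes fail and you have an experienced collaborator.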